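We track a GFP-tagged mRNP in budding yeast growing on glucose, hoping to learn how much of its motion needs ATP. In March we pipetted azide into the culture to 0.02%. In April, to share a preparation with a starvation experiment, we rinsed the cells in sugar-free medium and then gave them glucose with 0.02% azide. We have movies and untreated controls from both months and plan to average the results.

Start with what produces a track. In two dimensions, mean square displacement grows roughly as 4Kτ plus an offset, where τ is the lag. Fit the first ten lags and define slowing as S = 1 − K(treated)/K(untreated).

K can depend on ATP, cytosolic pH and crowding. Equal doses therefore guarantee equal S only if they leave cells in the same state. These two treatments do not. Direct addition acidifies the cytosol more, and strong acidification can shrink cells and slow particles with little ATP loss. Expect to lose roughly two thirds of mRNP mobility with direct addition, but only a third after washing. An average would describe neither condition.

It follows that delivery is a variable. Split one culture, run both protocols at the same medium pH, and measure ATP, pH and volume after 30 minutes. Then match each cytosolic pH using sorbate. If that reproduces S, ATP loss is not needed to explain it. This check matters because the pH explanation is correlative and mRNPs differ in sensitivity.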